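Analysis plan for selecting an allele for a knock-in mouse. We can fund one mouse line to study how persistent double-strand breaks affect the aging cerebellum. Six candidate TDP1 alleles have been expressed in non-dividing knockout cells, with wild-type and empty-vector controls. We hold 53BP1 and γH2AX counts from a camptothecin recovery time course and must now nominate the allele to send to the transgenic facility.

The natural first move is to nominate the allele with the most foci at 24 hours. That could commit us to the wrong mouse. Foci report signaling, and an allele may lose them while retaining more breaks than any other. Agreement between our markers offers little protection, as they share a pathway. Selection will therefore rest on physical breakage.

1. We will perform neutral comets on all eight lines. No allele will be dropped for having cleared its foci, since those are the candidates we could most seriously misjudge.
2. We will pilot from 25 µM camptothecin for one hour to find clear, unsaturated tails. Samples will be taken before treatment, at washout and after 24 serum-free hours, with matched vehicle controls. Foci will be recounted at that dose and those times.
3. Embedded, lysed cells will run for one hour at 0.5 V/cm in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3. Apoptotic-looking comets will be scored apart.
4. In each of at least three independent experiments, we will compute E(t) as treated minus control mean tail moment. E(24) will set the order, and E(24)/E(0) will describe the fraction left. Indistinguishable alleles will share a rank.
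5. Where tails and foci conflict, we will fuse recovered cells with mitotic cells at about five to one in 50% polyethylene glycol, incubate with demecolcine for one hour at 37 °C, spread, and stain with Giemsa. Fragments above untreated levels will confirm persistent breaks.
6. We will nominate the allele with the highest E(24), after checking that unequal expression does not explain its position. We will also compare it with empty vector, because an inactive protein may obstruct backup repair and behave differently from a null.

Support for rank reversal is narrow, and its signaling explanation is untested. No correction factor can convert our existing counts into breaks, so the paired measurements will show whether this panel is affected.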